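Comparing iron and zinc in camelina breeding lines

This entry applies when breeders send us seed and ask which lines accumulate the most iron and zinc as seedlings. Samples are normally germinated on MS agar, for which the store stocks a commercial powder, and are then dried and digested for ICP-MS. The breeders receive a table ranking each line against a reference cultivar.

1. Mix baseline MS from its component salts. Powders can contain extra citrate, which may reduce iron and shift zinc unevenly among lines, so a reference cultivar cannot correct for it.
2. Grow every line with 0, 50 and 100 µM added citrate at pH 5.7, because plain medium alone could conceal a real defect.
3. Compare line-to-reference ratios at equal age and test the line-by-citrate interaction, since the limited Arabidopsis evidence may not carry over to camelina.
4. Mark citrate-dependent rankings as conditional and state the medium, so breeders know when they apply.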